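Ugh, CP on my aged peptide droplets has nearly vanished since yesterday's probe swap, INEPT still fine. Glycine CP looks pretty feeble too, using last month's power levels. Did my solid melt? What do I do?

Almost certainly not. Glycine is weak too, so the likely culprit is that the old powers miss the Hartmann-Hahn match on this probe. INEPT is much more forgiving. Sort it out on glycine:

1. Check the probe file, power limits, cables and filters, then tune and match both channels while spinning.
2. Recalibrate the proton and carbon 90 degree pulses. An unexpectedly long one identifies a channel short of power.
3. At your sample's spinning rate, set carbon near 50 kHz with a 1 to 2 ms contact and a 70 to 100% proton ramp. Sweep proton power so the ramp centre passes through the carbon field plus the spinning rate, about 60 kHz at 10 kHz spinning.
4. Reoptimise decoupling, typically 70 to 90 kHz within probe limits. A broad, weak alpha carbon points to decoupling, while a broad carbonyl suggests checking the magic angle with KBr.

If glycine stays feeble, ask the facility manager to check amplifier output, reflected power and arcing, or try the previous probe. Don't just keep raising the power.

Once glycine recovers, retune on the droplets and recheck the proton pulse and match, since wet, salty samples load the probe differently. If only their CP is still missing, check the actual sample temperature, which can differ between probes at the same setting.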